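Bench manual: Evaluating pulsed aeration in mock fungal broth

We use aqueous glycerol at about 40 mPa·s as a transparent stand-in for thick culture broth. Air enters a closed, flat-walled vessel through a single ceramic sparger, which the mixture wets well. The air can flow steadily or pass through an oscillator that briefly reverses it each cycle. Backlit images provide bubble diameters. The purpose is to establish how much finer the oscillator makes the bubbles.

The essential rule is to finish all steady reference images before any pulse reaches the sparger. Reversing flow probably wets and narrows the pores, after which steady air may give bubbles a quarter to nearly a half smaller. The change can last half an hour or possibly until drying. The customary alternation of treatments can therefore hide about half of the diameter difference.

1. Fit a clean, dry sparger, and set focus and lighting on steady air. Isolate the vessel to adjust the oscillator, because even a setup run could spoil the reference.
2. Wait for a constant bubble size, then collect all reference images. Space them over a period as long as the pulsed session, since their trend is your measure of drift.
3. Start oscillation and match mean flow at the vessel outlet, because throughput also affects size. Let the bubbles settle and collect all pulsed images.
4. If time permits, restore steady air and take images for well over 30 minutes. Label them by time since switching. They represent an altered sparger, so never add them to the reference or use them to correct drift.
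5. Find the number-mean diameters before (S), during (O) and after (P) pulsing. Report the reduction, 1 − O/S, and the carryover, 1 − P/S. Require S − O to clearly exceed extrapolated drift, because the order was fixed.
6. Overlay the histograms, since carryover often resembles a mixture of both modes. Accept recovery only when mean and distribution return within reference scatter. A plateau alone proves nothing.
7. For an independent repeat, drain, clean and dry the vessel and sparger, then verify the original reference. Images from one fill are repeated measurements of one run.
8. If you can refill, run steady air alone for the full duration to separate elapsed time from carryover. The evidence is narrow, sealing may enlarge the effect, and viscosity alone cannot predict it. Interleave only after showing negligible carryover in this vessel.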